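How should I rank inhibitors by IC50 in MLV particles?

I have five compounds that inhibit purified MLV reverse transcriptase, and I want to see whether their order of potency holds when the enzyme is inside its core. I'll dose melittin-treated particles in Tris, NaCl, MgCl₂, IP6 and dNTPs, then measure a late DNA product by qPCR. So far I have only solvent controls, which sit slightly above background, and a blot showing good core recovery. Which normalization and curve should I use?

Fix the uninhibited reaction before fitting anything. Your buffer lacks the millimolar ribonucleotides that permeabilized MLV needs for efficient DNA synthesis. With the top of the curve barely above background, the fitted IC50 values would largely reflect noise.

Give every well 6.7 mM ATP from a neutralized stock, with 3.3 mM MgCl₂ and 40 µM IP6. CTP at 6.7 mM is an alternative. Your blot offers little reassurance, since cores stabilized by GTP, UTP or abundant IP6 still copy their RNA poorly. Check that the supplement lifts late DNA well above a no-dNTP blank after 10 hours at 37 °C, and that AZT triphosphate suppresses it. The effect is documented in just one buffer, so keep an unsupplemented control.

Then calculate fractional activity as (sample − blank)/(solvent control − blank), using copy numbers. Fit activity = 1/[1 + (dose/IC50)^h], where h is the Hill slope, and compare confidence intervals. Hold nucleotides, magnesium and the amplicon constant across compounds, since each can affect apparent potency.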